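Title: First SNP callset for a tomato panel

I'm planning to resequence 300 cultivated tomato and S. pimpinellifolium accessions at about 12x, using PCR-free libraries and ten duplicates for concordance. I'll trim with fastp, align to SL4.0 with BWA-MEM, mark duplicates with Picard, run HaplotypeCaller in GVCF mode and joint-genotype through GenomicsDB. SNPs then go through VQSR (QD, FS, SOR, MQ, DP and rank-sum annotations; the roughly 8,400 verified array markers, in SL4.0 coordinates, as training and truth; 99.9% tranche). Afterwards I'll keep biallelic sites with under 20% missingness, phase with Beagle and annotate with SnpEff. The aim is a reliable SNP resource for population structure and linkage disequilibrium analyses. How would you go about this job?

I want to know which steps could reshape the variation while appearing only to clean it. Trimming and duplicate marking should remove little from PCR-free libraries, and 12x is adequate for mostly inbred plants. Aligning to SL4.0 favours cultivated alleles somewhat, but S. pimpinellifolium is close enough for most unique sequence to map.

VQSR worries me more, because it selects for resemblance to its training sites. Several thousand markers can support a modest model, but what will they look like in these particular reads? They were verified as polymorphisms, which doesn't guarantee that short reads align well over them. Some are likely to sit in paralogous or awkward sequence and be called with poor mapping quality, low quality by depth or strand bias. VQSR would take those as examples of good calls.

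Using the same list as truth makes matters worse. At 99.9%, only about eight of 8,400 sites may fall below the cutoff, so even a few dozen bad ones would drag it into the range where artefacts score. Adding clean training sites wouldn't help while those truth sites still had to be retained. I'd expect a permissive filter that finishes without complaint. Systematic errors can agree between duplicates and pass the missingness filter, then blur structure and weaken apparent linkage disequilibrium. I can't say how many markers are affected, but they are cheap to identify.

I'd keep VQSR and clean its resource first. Pull the marker records from the raw joint calls, drop those with QD < 2, FS > 60, MQ < 40 or SOR > 3, and count what remains. Only those survivors should serve as training and truth when the full raw callset is recalibrated at 99.9%.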